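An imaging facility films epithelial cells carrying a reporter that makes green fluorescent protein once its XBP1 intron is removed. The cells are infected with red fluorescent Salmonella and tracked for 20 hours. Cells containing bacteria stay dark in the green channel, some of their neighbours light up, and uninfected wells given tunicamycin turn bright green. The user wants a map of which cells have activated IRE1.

**1. Can dark cells be mapped as IRE1-negative?**

No. Like the native transcript, the reporter must be rejoined by RTCB after IRE1 cuts it. Infection may lower that ligase, leaving a cell dark although its IRE1 is phosphorylated and driving JNK. The bright control wells show only that uninfected cells can splice.

**2. Which measurement should accompany the film?**

Measure IRE1 phosphorylation, starting at 1 hour and repeating at 4, 8 and 20 hours. If feasible, sort red cells from bystanders. Extract with phosphatase inhibitors and immunoblot phospho-Ser724 IRE1, total IRE1, RTCB, and phosphorylated and total JNK. Express each population's phospho/total IRE1 as a fold change over mock from the same hour. Use independent IRE1 siRNAs to authenticate the band and test whether JNK activation needs IRE1. Dark populations with reproducibly raised phosphorylation count as active, with splicing recorded separately.

**3. Must this reporter fail in infected cells?**

No. Evidence across labs is mixed, and RTCB loss is an unproven explanation. Check by adding tunicamycin to infected wells and watching whether red cells can turn green.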